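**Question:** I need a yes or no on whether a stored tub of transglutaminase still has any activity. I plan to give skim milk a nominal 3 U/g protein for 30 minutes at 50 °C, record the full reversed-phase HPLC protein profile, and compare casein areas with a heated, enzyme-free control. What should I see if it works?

**Best answer:** You are reading peaks in a mixture of reactants and products, where anything that runs together is added together. That is how mispaired antibody chains get counted as good Fab fragments on a gel. In treated milk, whey peaks can climb despite monomer loss, probably through overlap with cross-linked material, so they cannot alone prove that whey proteins survive.

That may happen in your run, but you are asking only whether casein is consumed. Overlap adds area, so it cannot fake a decline, and any cross-linked products would themselves mean active enzyme.

Run it as planned. With healthy enzyme, expect κ-casein to drop to roughly a third of the control. Any clear fall means yes.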